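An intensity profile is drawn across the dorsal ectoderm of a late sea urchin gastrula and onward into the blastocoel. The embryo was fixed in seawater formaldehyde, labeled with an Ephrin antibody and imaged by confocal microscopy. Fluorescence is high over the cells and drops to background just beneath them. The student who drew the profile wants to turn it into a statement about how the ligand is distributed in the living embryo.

At each depth, specific signal is roughly proportional to the ligand originally present multiplied by the fraction surviving fixation. The profile therefore reflects life only if survival is similar everywhere. Routine formaldehyde and methanol retain cell bodies but lose cytonemes, the basal projections bearing most Ephrin signal. Beneath the cells, survival approaches zero, which no rescaling can correct. It follows that fixation must preserve these actin-containing structures. Fix fresh, well-drained embryos for 20 minutes in formaldehyde in cytoskeleton-stabilizing PEM (PIPES, EGTA and magnesium). Support for this is qualitative, so verify the projections with phalloidin before redrawing the profile.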